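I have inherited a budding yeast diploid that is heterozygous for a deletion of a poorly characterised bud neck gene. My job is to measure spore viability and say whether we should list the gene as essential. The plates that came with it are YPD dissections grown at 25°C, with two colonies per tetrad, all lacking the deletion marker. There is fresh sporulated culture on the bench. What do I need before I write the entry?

I need another medium, because rich plates are not always gentlest. W303 hof1Δ spores die on YPD at 25°C, although most grow there on synthetic glucose medium. That is one gene in one background, so I must test mine. I will split this sporulation between YPD and fully supplemented synthetic plates, at 25°C and somewhat cooler, and divide mutant by wild-type colony counts for each condition. A ratio near one means good recovery. If synthetic plates win, the segregants stay on them. If nothing works, I will report lethality under those conditions.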